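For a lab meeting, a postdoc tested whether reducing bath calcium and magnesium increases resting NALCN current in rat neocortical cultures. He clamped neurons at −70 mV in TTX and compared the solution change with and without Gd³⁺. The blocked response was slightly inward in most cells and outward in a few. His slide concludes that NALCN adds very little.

Such responses can arise when low divalents recruit both inward NALCN current and a voltage-dependent outward current, each blocked by Gd³⁺. Their near cancellation leaves his conclusion unsupported. He should step from −100 to −50 mV in all four solutions and subtract the divalent response with Gd³⁺ from that without. Multiplying the difference at −100 mV, where contamination appears minimal, by 0.7 scales it to rest by driving force. This rough estimate is no upper bound. It assumes constant conductance, and will run low if hyperpolarization reduces NALCN conductance, as it can in cell lines.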